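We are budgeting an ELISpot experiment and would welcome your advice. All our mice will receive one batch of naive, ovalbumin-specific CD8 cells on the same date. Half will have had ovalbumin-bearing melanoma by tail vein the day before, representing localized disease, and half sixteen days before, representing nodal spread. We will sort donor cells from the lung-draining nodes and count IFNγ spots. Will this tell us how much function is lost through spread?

It would probably give you a large difference that you could not attribute to spread. A day-old inoculum contains dying cells that may briefly make priming unusually effective. Once lung melanoma has settled, expect T cells to detect it but mostly fail to gain IFNγ, even if it stays small and the node stays clean. Your most valuable addition is thus a group with established, localized nodules.

Keep your single transfer date, and inject tumors sixteen, seven and one day beforehand. Leave another group without tumor. Use the one-day animals simply to show that the donor cells and assay work. Add a stable, noninvasive melanoma on the same calendar, because aggressive seven-day tumors could reach the node before you collect it.

Reserve mice to document node status at both transfer and collection. Quantify a melanoma-specific transcript against a housekeeping gene by PCR, taking your cutoff from tumor-naive nodes. Calibrate with 1 to 1,000 added tumor cells, aiming to detect roughly ten per million, and back this up by culturing node cells for outgrowth.

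An empty well cannot tell you whether antigen was seen, so take some recipients at 24 hours for CD69 staining. Harvest all the others five days after transfer. Plate equal donor cell numbers with peptide-pulsed presenting cells, alongside wells without peptide. Label donors with a division dye beforehand, and assay IL-4, IL-5, IL-9, IL-10 and IL-17 in case they have adopted another program.

If the stable tumors give normal CD69 and division but few spots or other cytokines, differentiation is failing without spread or progressive growth. If CD69 never rises, consider insufficient antigen. Neither outcome distinguishes poorly activated dendritic cells from suppressive factors arriving in lymph.

Not every group finds this pattern, and it may depend on the antigen. Try the seven-day arm in a few mice before committing your budget.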